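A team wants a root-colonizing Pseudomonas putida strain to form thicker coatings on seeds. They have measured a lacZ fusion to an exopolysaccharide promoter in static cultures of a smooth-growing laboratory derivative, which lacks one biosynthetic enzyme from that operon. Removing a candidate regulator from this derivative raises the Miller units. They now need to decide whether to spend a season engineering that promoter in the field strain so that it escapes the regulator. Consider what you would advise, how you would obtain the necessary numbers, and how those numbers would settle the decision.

Test the regulator in the polysaccharide-producing strain, alongside the smooth derivative, before engineering anything.

**Question 1. Why are the existing measurements insufficient when both strains lack the same enzyme?**

A shared mutation drops out of a comparison only if it does not interact with the mutation being tested. Interrupting polysaccharide synthesis can make the operon's promoter respond to a regulator that hardly affects it otherwise. Seed coatings will be made by cells with a working pathway, so those cells must decide the matter.

**Question 2. How should the deciding experiment be run?**

Put the identical fusion into wild type, the regulator mutant, the enzyme mutant and the double mutant. Grow independent cultures of all four together under conditions that produce the biofilm, since shaking may change the response. As sensible precautions, homogenize each entire culture and confirm that repeat aliquots match.

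Calculate Miller units as 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). If aggregates survive, lyse thoroughly and normalize every strain to total protein in the assayed lysate. State the regulator's effect in each background as a fold change and an absolute difference. Then run a two-way ANOVA on log activity, whose interaction term tests whether the fold changes differ.

**Question 3. What should the team do with each possible outcome?**

If both backgrounds show similar repression, the engineering has a reasonable basis, and the smooth derivative can stand in under those conditions. If only the derivative responds, they should reconstruct the strains to rule out secondary mutations. A response that persists is background dependent and does not justify altering the field strain's promoter. They should then investigate other matrix components with deletions and reporters, because a biofilm can need a polysaccharide whose transcription the regulator barely touches.

Such interactions are thinly documented and their cause is unproven. Only the four-strain comparison will show whether one occurs here.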